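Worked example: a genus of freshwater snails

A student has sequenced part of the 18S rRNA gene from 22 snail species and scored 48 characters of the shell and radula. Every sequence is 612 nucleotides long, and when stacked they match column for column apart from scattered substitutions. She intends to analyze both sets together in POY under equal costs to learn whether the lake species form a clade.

Such data arise when relatives accumulate substitutions in a conserved stretch of a gene without gaining or losing nucleotides. Where rRNA varies in length, choosing alignment and tree together can move gaps to suit morphology and conceal molecular conflict, so structurally established positions should be fixed first. These sequences, however, share one length and already correspond throughout. There are no competing gap placements for shell characters to decide, and structural partitioning would add little. The student should run her combined search as intended, weight morphology one, and report support for the lake clade if it appears.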